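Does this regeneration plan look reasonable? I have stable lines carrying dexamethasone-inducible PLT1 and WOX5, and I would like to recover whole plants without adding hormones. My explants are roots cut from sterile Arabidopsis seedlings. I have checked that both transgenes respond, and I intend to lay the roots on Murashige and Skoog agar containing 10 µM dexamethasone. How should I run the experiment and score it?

Most people would start by putting dexamethasone straight into the agar, and for your material that is the right choice.

It causes trouble in stable PLT1/WOX5 tomato lines, where explants on such plates become covered in embryo-like structures that never pass the globular stage. There, the remedy is an alginate bead loaded at 10 µM and placed on the upper leaf surface, which gives fewer embryos but lets them mature. You are using Arabidopsis roots, however, and they regenerate on dexamethasone medium. You can proceed as planned.

1. Prepare hormone-free Murashige and Skoog agar. A suitable base includes vitamins, 20 g/l sucrose and 0.5 g/l MES, adjusted to pH 5.8.
2. Autoclave it, let it cool until it is ready to pour, and mix in sterile dexamethasone stock to reach 10 µM.
3. Pour control plates with the same amount of solvent alone, plus some plain plates for later transfers.
4. Lay the roots in good contact with the agar, working aseptically. Divide each line between induced and control plates, and note how many explants you start with.
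5. Either keep the roots on dexamethasone continuously or move them to plain plates after five to seven days. Both schedules support regeneration, so choose whichever suits your week.
6. Inspect the cultures regularly under a dissecting microscope, following whether new structures go on to make cotyledons or leaves.
7. Move well-developed regenerants onto medium without inducer and let them establish shoots and roots.

Report rooted plants per starting explant for each line, since plants are your goal and early bumps do not guarantee them. The solvent plates will show whether regeneration depends on induction. Nothing in your setup calls for the extra work of making beads.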